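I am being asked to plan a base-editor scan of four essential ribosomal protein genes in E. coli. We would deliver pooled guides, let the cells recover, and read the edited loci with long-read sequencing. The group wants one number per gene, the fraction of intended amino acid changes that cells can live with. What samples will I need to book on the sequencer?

My first thought is one sample per gene after recovery, but that would count any edit on its way out as tolerated. In CRISPR substitution libraries of fabZ, lpxC and murA, some edits vanish with further growth, and uneven losses could change a ranking. My genes and editor differ, so I need to check the timing myself.

I'll keep the recovery sample, expand overnight, and passage all four pools in triplicate for 15 generations, adding up log2(final OD/starting OD). Large transfers should prevent chance losses. Samples at 0, 5, 10 and 15 generations will show whether dropout flattens. I'll include synonymous and known lethal edits, and grow everything longer if the lethal ones keep falling.

Then I'll subsample to equal reads per variant and divide detected by designed changes, noting each decline since recovery. I can't claim that the later number is a proven better measure of viability, and some missing variants may simply grow slowly. It is a workable common basis, so I'm booking five time points and comparing genes at the last.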